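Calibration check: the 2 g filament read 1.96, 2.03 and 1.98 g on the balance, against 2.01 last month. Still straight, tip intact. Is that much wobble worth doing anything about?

No, that's fine, so carry on using it. Your readings average 1.99 g, about 1% below last month's value, and all three are within 2% of nominal. That much scatter is normal when pressing a filament onto a balance by hand, and it's tiny compared with the gaps to the neighbouring filaments, which are 1.4 and 4 g in the usual set.

Log the three readings with the date and keep using 2 g in your threshold calculations. A monthly check is plenty, plus one whenever it gets dropped or snagged. Press vertically until it just bows and hold it for a second or two, the same way each time. Nylon softens in humid air, so noting the room humidity can help explain a future shift.

As a working rule, I'd only look further if the mean moved by more than about 10%, or the filament developed a kink, a lasting curve or a damaged tip. In that case, check the balance with a known weight and measure again another day, then replace the filament if it's damaged or still off.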